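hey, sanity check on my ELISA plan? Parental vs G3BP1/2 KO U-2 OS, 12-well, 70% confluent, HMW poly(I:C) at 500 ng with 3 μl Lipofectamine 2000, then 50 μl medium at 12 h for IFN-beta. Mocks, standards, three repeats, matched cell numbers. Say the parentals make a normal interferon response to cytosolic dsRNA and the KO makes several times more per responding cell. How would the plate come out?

You'd expect both mocks near the blank, a clear IFN-beta signal from the treated parentals, and several times more from the treated KO. Secreted interferon accumulates in the medium, so with matched cell numbers and volumes, more output per responding cell means a higher concentration at 12 h.

What could undo that is delivery. If hardly any poly(I:C) reached the cytosol, both lines would sit near the blank whatever their signalling capacity. But U-2 OS cells lipofect readily, 70% confluence suits the method, and 500 ng with 3 μl of Lipofectamine 2000 is ample for a 12-well. Poly(I:C) also only has to reach cytosolic sensors, so it's less demanding than a plasmid that must enter the nucleus. You don't need every cell to respond, since incomplete delivery in both lines lowers both readings and preserves the ratio. To erase a severalfold difference, the KO would need a severalfold smaller responding fraction, and nothing here suggests that in two lines of the same background treated alike.

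So the straightforward prediction holds, and your plan should show it. Mocks will be at or below the lowest standard, parentals clearly positive, and the KO several times higher across the three repeats. Take the fold change from concentrations interpolated on the standard curve, since absorbance flattens at the top, and dilute any KO samples that run above it.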